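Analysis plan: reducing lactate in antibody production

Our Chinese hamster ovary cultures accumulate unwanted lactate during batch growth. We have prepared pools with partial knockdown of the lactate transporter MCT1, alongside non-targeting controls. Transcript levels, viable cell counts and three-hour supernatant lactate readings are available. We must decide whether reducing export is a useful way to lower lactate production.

We will plot sustained output over 16 hours, excluding any lag, against permeability measured by lactate washout, because accumulating lactate can erase an early decrease. Intracellular pH will be monitored, since slight acidification, including from spent medium, independently slows glycolysis. Proportional decreases at constant intracellular pH will support export limitation, while unchanged output despite lower permeability will indicate compensation.

Experience elsewhere is mixed. Pancreatic cancer lines can compensate, breast cancer and osteosarcoma output may remain reduced, and lactate suppresses mouse T-cell glycolysis. We will therefore test each pool, including its lactate tolerance.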